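How can a sound protocol reject something that works? Consider morpholinos, synthetic molecules that make cells skip a segment of RNA. They peak within days in flat cultures, but can gain effect for weeks in mature retinal tissue, possibly through slow entry and long persistence. An early harvest undersells them.

Or consider mouse stem-cell models of the blood-brain barrier. Nobody knows why they take a week to tighten when many human versions take two days, but the human calendar condemns good cultures. The common fault is to let the fast case set the deadline.

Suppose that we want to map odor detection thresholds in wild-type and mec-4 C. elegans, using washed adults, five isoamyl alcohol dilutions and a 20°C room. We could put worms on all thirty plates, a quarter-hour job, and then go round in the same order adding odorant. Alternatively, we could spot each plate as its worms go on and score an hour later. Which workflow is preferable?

The second starts every clock at the pace of the readiest subject, so any lag will be counted as insensitivity. Like the retina and the mouse barrier, mec-4 worms lag, though for their own reason: washing clumps them for about 15 minutes. They would probably seem to need more odor than they really do. Here the stimulus also fades, so the allowance must come before it. Extending the run or discounting worms at the origin cannot give back a fresh gradient.

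Choose the first workflow, and make its pause deliberate. Every plate gets 15 minutes without odorant or azide, and a check for remaining clumps. Add odorant and solvent, then azide 5 minutes later, since azide at the outset could catch wanderers before there is anything to smell. After more than 2 hours, score only worms trapped at the spots, as (odor − control)/(odor + control).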